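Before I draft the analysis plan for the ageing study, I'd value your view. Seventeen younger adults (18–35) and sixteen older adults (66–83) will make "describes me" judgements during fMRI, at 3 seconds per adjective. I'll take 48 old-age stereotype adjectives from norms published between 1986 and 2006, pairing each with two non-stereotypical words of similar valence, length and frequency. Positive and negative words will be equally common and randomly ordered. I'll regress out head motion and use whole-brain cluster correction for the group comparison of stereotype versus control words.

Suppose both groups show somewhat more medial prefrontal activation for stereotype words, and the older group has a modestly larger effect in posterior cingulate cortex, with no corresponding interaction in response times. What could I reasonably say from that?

You could say that, during self-judgement, old-age stereotype words engage medial prefrontal cortex more than matched words in both groups, and that the posterior cingulate difference is modestly larger in older adults.

My first thought is whether ageing blood vessels could produce that group difference, since BOLD depends on vascular responses. But you're comparing stereotype with control words within each person, and a general vascular change would affect both. Reduced reactivity would also tend to shrink the older group's contrast, whereas yours is larger, so I don't think that explains it.

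Could older people simply be dwelling longer on those words? That should appear as an interaction in response times, and you have none. General slowing would apply to both word types and largely subtract out. Your matching, random ordering and motion regression cover the other obvious explanations.

So I'd make the age group by word type interaction the main test and, provided the cluster survives your correction, report it as an age difference in the response to stereotype content. I'd plot each condition by group to show its form, remembering that with 33 people the size will be imprecise. Both regions are involved in thinking about oneself, and posterior cingulate also in autobiographical memory, so greater personal relevance to older adults is a reasonable interpretation to offer in the discussion, with the activation difference as the finding itself.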